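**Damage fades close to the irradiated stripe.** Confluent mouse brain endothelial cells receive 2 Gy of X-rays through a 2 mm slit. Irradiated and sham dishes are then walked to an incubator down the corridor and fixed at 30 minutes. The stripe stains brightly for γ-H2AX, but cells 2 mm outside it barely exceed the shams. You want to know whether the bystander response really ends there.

The walk may have weakened the response. Cells appear to regenerate the signal as they pass it outwards, and sloshing probably dilutes the local messengers sustaining that relay. Shams have no radiation-induced signal to lose, so subtracting them restores nothing.

Repeat with dishes kept warm and motionless until fixation, alongside carried dishes, each with their own shams. Stationary excess minus carried excess, over a preselected distance band, estimates your loss. Evidence for this effect is limited, so measure it yourself. Meanwhile, report the existing values as probable underestimates.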